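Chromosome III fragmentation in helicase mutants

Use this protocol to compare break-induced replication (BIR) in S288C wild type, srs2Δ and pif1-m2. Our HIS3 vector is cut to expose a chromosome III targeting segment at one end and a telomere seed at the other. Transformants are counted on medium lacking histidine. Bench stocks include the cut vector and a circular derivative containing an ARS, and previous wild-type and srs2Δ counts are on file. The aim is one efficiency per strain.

A colony from the cut vector arises when a cell takes up DNA and completes BIR. A colony from a circle requires uptake followed by plasmid establishment and maintenance. Dividing one count by the other corrects for competence only if the circle is equally well tolerated in all strains. A circle retaining a telomere seed can yield no pif1-m2 colonies, even though it works in wild type and srs2Δ.

1. Use pRS313, a CEN/ARS HIS3 plasmid without telomeric sequence, as the control. A denominator depressed by the seeded circle would inflate the efficiency, and a zero would leave it undefined.
2. Assign pRS313 to all three strains and set aside the filed values. A higher-yielding control lowers every ratio, so results from different controls cannot be pooled or directly compared.
3. Run a pilot to choose dilutions, because pRS313 may give more colonies even in wild type. Include the seeded circle, since its failure is documented for only one vector. Plate its entire pif1-m2 transformation undiluted, but do not count on this to produce colonies.
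4. Transform portions of each competent preparation with 100 ng of cut vector or 100 ng of pRS313. Sharing a preparation lets competence cancel.
5. Review the raw counts, because ratios conceal failed controls. If neither circle works, check the cells and selection. If only the seeded circle fails, only in pif1-m2, suspect an incompatibility, which tells you nothing about BIR. The seed's role is unproven, and you can test it with the same backbone lacking the seed.
6. Calculate efficiency as (cut-vector colonies / fraction plated) / (pRS313 colonies / fraction plated), so that different dilutions do not bias it.
7. Compare each mutant with wild type across at least three independent experiments, because transformation varies between preparations. Some BIR may remain in pif1-m2, probably because some protein still enters the nucleus.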